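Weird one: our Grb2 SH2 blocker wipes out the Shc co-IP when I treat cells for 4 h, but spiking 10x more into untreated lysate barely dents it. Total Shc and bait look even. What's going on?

Most likely the blocker prevents new binding but struggles to displace preformed complexes in cold lysate. In cells, those complexes turn over constantly. Alternatively, it is a prodrug needing cellular activation, or four hours of treatment lowers Shc phosphorylation, which total Shc won't show.

Blot your existing inputs for Shc pY317 and pY239/240, and try a 15 to 30 minute treatment. Loss of binding with phosphorylation intact supports direct blockade. If phosphorylation falls too, check the upstream receptor, though displaced Grb2 also exposes those sites to phosphatases.

Then preincubate GST-Grb2 SH2 with compound before adding stimulated, vanadate-containing lysate, with a Shc phosphopeptide as the positive control. If it now blocks, order of addition was the issue. If it's a prodrug, use the active form here.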